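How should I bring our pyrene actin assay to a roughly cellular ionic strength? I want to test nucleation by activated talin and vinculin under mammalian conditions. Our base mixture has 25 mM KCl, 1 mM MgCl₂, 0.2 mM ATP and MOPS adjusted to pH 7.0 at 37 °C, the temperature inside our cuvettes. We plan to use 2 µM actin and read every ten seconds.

Making a single ingredient cell-like can mislead when other settings stay at bench values, because the reaction may suffer one cellular handicap without the conditions that offset it. Talin-vinculin nucleation, for example, disappears by 75 mM KCl at 20 °C and pH 7.8, probably because salt weakens binding while the cool, alkaline mixture offers few nuclei to stabilize.

That requires something to have been left behind, however, and your temperature and pH are already cellular. Salt is the only one of the three still to be moved, so simply add it.

Bring KCl to 100 mM, for an ionic strength of roughly 110 mM. Active complex stimulates assembly strongly there. Run actin alone, each protein and the pair, titrate one partner in the low micromolar range, and divide each maximum slope by that of actin alone.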